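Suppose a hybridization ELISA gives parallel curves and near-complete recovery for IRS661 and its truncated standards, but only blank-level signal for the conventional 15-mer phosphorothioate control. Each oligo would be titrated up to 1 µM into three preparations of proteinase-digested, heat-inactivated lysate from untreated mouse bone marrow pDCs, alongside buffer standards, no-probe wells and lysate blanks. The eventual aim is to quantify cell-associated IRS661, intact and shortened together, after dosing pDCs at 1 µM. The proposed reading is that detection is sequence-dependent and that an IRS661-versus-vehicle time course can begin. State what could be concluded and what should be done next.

The proteinase is there to free oligo from protein, but any that survived heating could also attack the plate coating or detection conjugate. Lysate brings nucleic acids that could compete for probe, and peptides that could bind a phosphorothioate backbone. If these mattered here, I would expect depressed recovery or curves that diverge from buffer, and three preparations show neither. Heating and cooling could also let the self-complementary IRS661 fold or pair with itself, although the working curves show that the probes can compete with such structure in the standards.

The backbone itself is sticky, so it might produce signal by clinging to the well or conjugate. Yet the 15-mer shares that chemistry and stays blank up to 1 µM, which argues strongly against this. An oligo that the probes were not designed to bind should be silent. It also differs in length, but the truncated standards are recovered, so shortening alone is a poor explanation. Their detection would be a problem if I wanted only intact drug. Since the target is intact and shortened material together, it is what I need, within the range of truncations tested.

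That leaves the handling that dosed cells will undergo and spiked lysate did not. Oligo added after digestion cannot reveal losses during preparation, but phosphorothioate DNA tolerates proteinase and heat well, and digestion releases it from the proteins most likely to hold it. I see no reason to delay for that. Washing will leave some oligo on the cell surface, which properly counts as cell-associated. Oligo adsorbed to the culture plastic does not count, and at 1 µM it could be substantial beside the amount in a small number of pDCs. Lysing in the dosing well would risk collecting it.

I would conclude that detection is sequence-dependent in this matrix, as far as one unrelated control can show, and that the assay measures IRS661 together with the tested truncations. I would begin the IRS661-versus-vehicle time course, moving the washed cells to fresh tubes before lysis.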